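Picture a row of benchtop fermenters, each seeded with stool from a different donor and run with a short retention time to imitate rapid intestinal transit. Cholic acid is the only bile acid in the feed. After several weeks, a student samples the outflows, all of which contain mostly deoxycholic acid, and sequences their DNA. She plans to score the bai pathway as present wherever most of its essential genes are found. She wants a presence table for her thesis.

Should she go ahead? Think about what it takes for a majority vote to fool you. You need a community that lacks producers but still yields matches. That happens in short bowel stool, where baiA, baiB, baiCD, baiF and baiH can all show up without appreciable product. We think relatives from large enzyme families are responsible. In that setting, you let baiE settle the matter, with baiG and baiI as corroboration.

Now look at her vessels. Cholic acid goes in and deoxycholic acid comes out, long after any bile acids in the inoculum have washed away. Every vessel has working producers. A positive call cannot be a false one here, so she can use her ordinary scoring.

Let's walk through it. First, she cleans the reads and records how many pairs remain for each vessel. Second, she runs a translated alignment against Bai proteins from the range of known producers, including the uncultured ones, as she would for any community of human origin. With that collection, 80% identity over 30 residues is a reasonable starting point. Third, she accepts a gene once two independent fragments support it. Fourth, she counts the essential genes, which are baiA, baiB, baiCD, baiE, baiF and baiH, and marks the pathway present when she has at least four of the six.

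Fifth, if a vessel falls short, she considers depth. Multiply the read pairs by a plausible carrier abundance, then by gene length over genome length. If you expect only a fragment or two, you can easily get none. She would record that vessel as chemically active, with the genes below detection.

Finally, she prints the calls next to the outflow measurements and lists her settings. Her question was whether the pathway is there, and that table answers it.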